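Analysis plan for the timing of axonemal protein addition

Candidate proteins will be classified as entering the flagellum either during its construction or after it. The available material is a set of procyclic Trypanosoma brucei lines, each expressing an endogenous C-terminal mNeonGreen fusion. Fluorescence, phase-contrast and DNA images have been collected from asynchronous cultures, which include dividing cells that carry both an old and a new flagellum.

No candidate will be classified as early from these lines alone. A C-terminal fusion can reach the axoneme correctly yet lose the native protein's bias towards the older flagellum, possibly because the 3′ UTR is exchanged or interactions are disrupted. The frequency of this poorly characterised artefact is unknown, and larger samples do not remove it.

Each candidate will therefore also receive an N-terminal mNeonGreen tag in an independent line retaining its own 3′ UTR. Replaced UTRs will be documented.

The endpoint is the within-cell ratio of posterior (new) to anterior (old) flagellar fluorescence, corrected for background and length. It will be displayed against new flagellum length without pooling constructs. Lines with barely detectable signal will be scored as uninformative.

An early classification requires ratios close to one at both termini. Old-flagellum enrichment at both will support late addition once fluorophore maturation is excluded. Enrichment with only the N-terminal tag will be recorded as suspected late addition. Discordant results and new-flagellum enrichment will be referred for immunofluorescence or electron microscopy in wild-type cells.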